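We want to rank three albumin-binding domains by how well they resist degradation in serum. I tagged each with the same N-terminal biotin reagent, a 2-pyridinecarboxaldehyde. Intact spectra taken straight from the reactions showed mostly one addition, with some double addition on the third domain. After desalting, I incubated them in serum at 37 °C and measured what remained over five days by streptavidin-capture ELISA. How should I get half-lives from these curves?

The usual approach is to fit an exponential and report ln(2)/k, but that counts every lost biotin as a degraded protein. This linkage can reverse, at a rate specific to each protein–reagent pair. Some conjugates hold, while others lose half their label within days, even refrigerated.

First dialyze each conjugate for 24 hours at 4 °C and repeat the spectra. If the third retains two biotins, its singly tagged molecules may also be labeled elsewhere, even outside lysines. Map them by digestion and tandem MS, or replace the reagent.

Next, continue dialysis without serum at 37 °C for five days, calculating loss as 1 − (current labeled fraction / initial labeled fraction). Challenge a parallel aliquot with 1,000 equivalents of dipeptide to mimic competing termini. Too few proteins have been characterized to predict these results.

Run other 2-pyridinecarboxaldehydes and a triazolecarbaldehyde alongside, and give each domain a biotin reagent that stays correctly placed. Fit serum half-lives only for conjugates whose label loss is much slower than the ELISA decay.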